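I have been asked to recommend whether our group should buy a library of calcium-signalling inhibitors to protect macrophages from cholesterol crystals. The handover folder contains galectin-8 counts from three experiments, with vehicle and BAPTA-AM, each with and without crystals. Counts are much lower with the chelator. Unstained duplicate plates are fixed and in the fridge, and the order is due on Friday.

My first instinct is to convert the drop into percent protection and approve the order. But galectin-8 can rely on Ca²⁺ leaking locally to get recruited. I could see this same drop with every phagosome still ruptured, and subtracting controls would not expose the error. We might buy a library to chase a labelling effect.

I need galectin-3, whose recruitment withstands chelation. I will stain the duplicates for both galectins and LAMP1, check that the vehicle response is clear and unsaturated, and segment the channels independently. For each arm, I will take mean galectin-3-positive compartments per cell with crystals minus the mean without, then pair the comparisons by experiment. Galectin-8 goes in its own column as the fraction of those compartments it labels.

If galectin-3 holds or rises, these data do not justify the purchase. If it also falls, I want preloaded dextran release to confirm protection. Dextran would also address small lesions that galectin-3 overlooks. The recruitment problem is not established for crystals, so my recommendation must wait for the co-stain.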